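A small ubiquitin-binding domain from the membrane ligase AMFR, joined to a tagging enzyme, is enough to label one of the ligase's substrates. A nearly complete version barely labels anything, perhaps because its bulk hinders the enzyme. The extent of an alteration is thus a poor guide to how much function survives.

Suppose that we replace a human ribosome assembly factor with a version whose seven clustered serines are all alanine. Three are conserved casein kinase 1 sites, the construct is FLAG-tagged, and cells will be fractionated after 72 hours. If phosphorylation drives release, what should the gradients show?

This design tests only the extreme, where added changes may undo a block that fewer would create. Like the small AMFR fragment, the seven-alanine protein could work while a more intact version fails, although the mechanisms would differ. Normal gradients could then be misread as excluding regulation. In a yeast factor, full substitution conceals a subset's release defect, probably by loosening attachment. Check for this in human cells as follows.

1. Mutate the three conserved sites together, in overlapping pairs, and with one neighbouring serine.
2. Run these with wild type and the full mutant in the first experiment.
3. Pursue the highest bound fraction, and check for stalled RNA processing.
4. Compare phosphorylation using purified kinase. If the full mutant takes up less phosphate yet releases better, suspect a bypass.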